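When you measure enzyme closure by ligand trapping, it is unsafe to assign the limiting rate to closure, even at saturating trap. A mutation can slow a step specific to one trap and mimic a large closure defect. In a proton-relay mutant of liver alcohol dehydrogenase, the limiting rate is about 30-fold lower with pyrazole than with trifluoroethanol. Pyrazole curves alone fit equally well with the slow step before or after trap binding.

Compare chemically different traps, which exposes the misassignment whichever trap-specific step is slow. These are workable starting conditions:

1. Run mutant and wild type by stopped flow at 25 °C under nitrogen, in 33 mM sodium sulfate and 0.25 mM EDTA at matched pH near 8. Vary both NAD+ and trap.
2. Follow 2–20 mM pyrazole at 293 nm, with 0.047–1.8 mM NAD+ and about 11 µM sites.
3. Follow 4–30 mM trifluoroethanol by protein fluorescence with 2 µM sites (excitation 290–295 nm, emission 320–340 nm).
4. Fit traces to an exponential plus a linear term. Extract limiting rates with a sequential equation for pyrazole and a ping-pong equation for trifluoroethanol.
5. Globally fit both step orders, and reject models that need very different constants across traps for a step before trapping.
6. Estimate closure from the global fit of the fast trap's fluorescence. Report it as model-dependent, because a model without closure before trapping also fits.

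Raising trap concentration speeds binding but not a later first-order step, and microscopic constants for a step before binding cannot depend on the trap. The mutant's slow pyrazole rate comes from a ligand-specific step in forming the ternary complex. That step may be deprotonation that the relay no longer assists, though adduct formation or isomerization after binding is also possible.

In another system, check whether the defect largely disappears with a different, fast trap, and if so, stop assigning it to closure before trapping. If it persists, try a trap that need not deprotonate, such as caprate (0.06–0.28 mM, by fluorescence), before blaming closure.

This behavior is established for the horse liver H51Q enzyme with NAD+. In wild type, all three traps fit one mechanism despite different limiting rates, so pyrazole remains usable there in global fits. Other relay mutants, human or yeast enzymes, and NADH reactions are untested, so treat a slow single-trap rate there as unassigned.

By default, run concentration series with at least two chemically different traps before attributing a mutant's slow rate to closure.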